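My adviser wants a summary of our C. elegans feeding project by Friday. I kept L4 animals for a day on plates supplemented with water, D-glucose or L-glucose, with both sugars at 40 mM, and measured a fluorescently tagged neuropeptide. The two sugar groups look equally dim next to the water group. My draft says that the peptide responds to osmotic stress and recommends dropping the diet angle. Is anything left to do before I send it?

Sending that draft could write off a real glucose response as osmotic stress. L-glucose escapes metabolism, yet it is as chemically reactive as D-glucose and can affect worms in its own right. For Friday, write that both forms lower the signal and the cause is unresolved.

Next, repeat the experiment with 40 mM sorbitol alongside fresh plates of all three original treatments. Sorbitol should supply a similar osmotic load without being a reducing sugar.

Order the means as water, sorbitol, L-glucose and D-glucose, and subtract each from the next. Provided the effects are additive, the three differences measure osmolarity, nonosmotic activity common to both sugars, and activity peculiar to D-glucose. Give each a confidence interval.

Keep your osmotic conclusion if sorbitol dims the worms as much as the sugars do. Keep the diet project if sorbitol resembles water and both sugars fall clearly below it in direct comparisons. That would implicate glucose itself, though it would not reveal a mechanism. Confirm the pattern on killed bacteria, sorbitol included, since a living lawn can metabolize it as well as D-glucose.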